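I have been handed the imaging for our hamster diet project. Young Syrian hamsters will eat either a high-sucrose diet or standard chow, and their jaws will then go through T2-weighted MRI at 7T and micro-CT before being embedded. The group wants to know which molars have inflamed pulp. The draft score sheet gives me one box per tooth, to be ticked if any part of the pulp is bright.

First I must find out how an uninflamed hamster horn looks. I'll score identically acquired scans of sound and carious teeth of one age with the groups concealed, then stain several sound teeth for CD43 and CD68. A deeply carious tooth will be my positive control, and I'll need antibodies that work in hamsters.

My reason is that sound horns in young rats are almost always bright despite lacking those inflammatory cells. If hamsters match, that box would be ticked for nearly everything, and I'll enter horn-only brightness as nondiagnostic. If they differ, brightness still needs validating against sections.

Micro-CT will tell me separately which lesions are moderate, deep or open to the pulp. Borrowing from rats, I'll look beneath deep lesions for brightness spreading farther than in controls, and I'll treat dark pulp beside an exposure as suspect for inflammation.

Is this certain to classify teeth correctly? It isn't. The comparison is made by eye, its accuracy is unproven, and I am changing species. I'll replace the box with lesion depth and signal extent, and let histology decide early disease and severity.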